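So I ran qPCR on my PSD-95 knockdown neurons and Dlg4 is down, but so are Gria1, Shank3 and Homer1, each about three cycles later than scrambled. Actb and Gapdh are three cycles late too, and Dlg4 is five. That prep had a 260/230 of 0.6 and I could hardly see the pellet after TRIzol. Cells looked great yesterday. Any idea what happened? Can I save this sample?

This looks like a poor RNA prep, and your knockdown probably worked. Actb and Gapdh moved by the same three cycles as Gria1, Shank3 and Homer1, so those genes are essentially unchanged after normalization. Dlg4 moved two cycles further, which suggests about 75% knockdown. Treat that number as provisional, since the sample behaves as though it had eightfold less template.

Most likely you lost RNA during precipitation or washing, which fits the faint pellet. Residual phenol can also inflate A260, so you may have loaded less than you thought. The other possibility is that guanidine or phenol inhibited the RT or PCR. A 260/230 of 0.6 fits either, because dilute RNA gives poor ratios too.

To tell them apart, measure the RNA by Qubit and run Actb on neat and 1:10 cDNA from both samples. A shift of about 3.3 cycles is normal, and a clearly smaller one means PCR inhibition. If the dilution behaves and RNA input really was equal, suspect the RT step, or degradation, which a TapeStation would show.

You can probably save it if there's RNA left. Bring it to 100 µL with water, then add 10 µL of 3 M sodium acetate at pH 5.2, 1 µL of GlycoBlue and 300 µL of ethanol. Leave it at minus 20 °C overnight, spin cold at full speed for 30 minutes, wash twice with 75% ethanol, dry briefly and resuspend in 10 µL. A low-elution cleanup column is quicker if you have one. Clean the scrambled sample alongside it and repeat the RT with matched input. Reference genes within about a cycle of each other would be reassuring.

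If too little survives, keep this as a pilot result and harvest fresh wells. Next time, add GlycoBlue before the isopropanol so you can see the pellet, leave some aqueous phase behind at the interface, and do the second ethanol wash.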